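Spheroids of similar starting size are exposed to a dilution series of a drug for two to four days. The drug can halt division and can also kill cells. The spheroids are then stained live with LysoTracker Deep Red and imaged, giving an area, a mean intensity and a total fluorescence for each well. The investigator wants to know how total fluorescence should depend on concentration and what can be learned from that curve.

Begin with the identity that total fluorescence equals area times mean intensity. Dividing by the vehicle values gives F/F₀ = (A/A₀) × (M/M₀). Deep Red accumulates in the living outer layers, so consider what the drug does to that tissue.

At arresting doses, controls keep growing while treated spheroids lag, and A/A₀ falls below one. A peak would require M/M₀ to exceed A₀/A. A spheroid with two thirds of the control area would therefore need to be over 50 percent brighter. Arrest raises brightness only slightly, so the product falls. Predicting a rise from the dye's reputation as a senescence marker overstates the brightening and overlooks the size term.

At lethal doses, dye-retaining tissue is lost and the total falls further. Overlapping arrest and killing thus produce one descending sigmoid, while well-separated effects produce a modest drop followed by a larger one. ATP also reflects viable tissue, so both signals should fall together, potentially at doses severalfold below overt death.

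The procedure follows from this reasoning.

1. Use spheroids under about 450 µm to avoid spontaneously apoptotic cores, and measure starting ATP in spare wells.
2. Add a caspase-3/7 probe with the drug. After treatment, add 20 nM Deep Red and read at a fixed time as uptake levels off, around eight hours.
3. Record total and mean fluorescence, area, and perimeter²/(4π × area). This index climbs above one when disintegration inflates the area.
4. Normalize to vehicle and locate each EC50 halfway down its own phase.
5. Measure ATP in the imaged wells, expecting EC50 values generally within twofold.
6. Find where final ATP equals starting ATP. Provisionally treat effects at lower doses as cytostatic and those at higher doses as cytotoxic.

The premise of slight brightening rests on limited evidence. Longer exposures, lysosome-active drugs and other LysoTracker variants may violate it, which makes the ATP check necessary.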